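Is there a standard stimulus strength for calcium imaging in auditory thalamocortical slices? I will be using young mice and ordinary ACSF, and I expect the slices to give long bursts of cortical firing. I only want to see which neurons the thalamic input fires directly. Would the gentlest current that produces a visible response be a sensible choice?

Even your gentlest visible response could be a network burst. These UP states can appear before direct spikes become detectable as you raise the current, and slow imaging cannot tell the two apart.

Support for that ordering is limited, so sweep about 10–150 μA while recording in layers 4 and 5. Ordinary ACSF is fine if pulse-locked firing becomes reliable and plateaus before UP states appear.

If it doesn't, block the bursts with 40 μM APV. Using four pulses at 40 Hz, pick a current strong enough to evoke them repeatedly without the drug, yet weak enough for the block to hold. Try 50–100 μA. Image after confirming that layer 5 bursts are gone and the early field potential remains. Most responders will disappear.

Patch some survivors to check monosynaptic timing, and add 10 μM CNQX on top of the APV to reveal antidromic cells. The field potential only vouches for synaptic input, and some true targets may have fallen silent. Call your result a possibly biased subset of the directly driven neurons.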